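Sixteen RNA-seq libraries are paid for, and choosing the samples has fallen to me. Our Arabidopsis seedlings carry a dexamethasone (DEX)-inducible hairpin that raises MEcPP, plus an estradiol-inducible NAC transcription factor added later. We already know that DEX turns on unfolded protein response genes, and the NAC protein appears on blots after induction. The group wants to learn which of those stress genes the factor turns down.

Sequencing only the double line would leave every decrease ambiguous. Estradiol can blunt BiP3 and spliced bZIP60 without any XVE construct, while silencing and MEcPP look normal. Evidence is sparse, and I must measure whether other transcripts follow.

I will therefore postpone unstressed samples and include the hairpin-only parent now. Both lines get DEX, with estradiol or its vehicle, at four libraries each. For every gene, I will fit genotype, estradiol and their interaction. My candidates come from the interaction, which is estradiol's log2 fold change in the double line minus that in the parent.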